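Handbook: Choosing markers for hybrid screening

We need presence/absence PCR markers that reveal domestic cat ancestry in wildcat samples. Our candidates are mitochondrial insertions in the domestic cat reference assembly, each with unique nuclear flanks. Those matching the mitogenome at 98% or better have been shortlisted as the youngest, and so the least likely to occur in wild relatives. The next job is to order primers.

1. Hold the order. Assembly can apparently overwrite old insertions with mitochondrial reads, so a 90% match reads as 98% and looks about five times too young.
2. Find each locus by its flanks in independent cat and wildcat assemblies, because a useful marker needs empty wildcat sites.
3. Compare every copy's identity to one mitogenome, since correct placement does not validate the interior. Distrust copies several points above the others.
4. Resequence disputed or lone copies from flank-anchored amplicons, which exclude true mitochondrial DNA. Rank only corroborated sequences by age.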